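Chromatin immunoprecipitation is supposed to reveal where a regulatory protein sits on DNA. It can overlook sites near transcription starts, possibly because the machinery there obstructs capture. Repeating the survey on the same principle tends to reproduce the omissions, and direct targets get confidently labelled indirect.

Export assays have a related trap. A cargo unhooked by biotin can look slow in long-starved cells, possibly because unhooking slows, and adding cargoes with that hook proves no general defect. My note on both is that repetition cannot expose a flaw that each repeat contains.

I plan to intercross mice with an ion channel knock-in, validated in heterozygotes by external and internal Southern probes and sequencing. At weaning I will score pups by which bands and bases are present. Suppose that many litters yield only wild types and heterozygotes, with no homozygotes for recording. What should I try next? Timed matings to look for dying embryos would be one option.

Typing embryos the same way would be my second survey, and the hook common to all my assays is that any normal signal is taken to mean an untargeted chromosome. If targeting made a tandem duplication larger than the probed fragments, the targeted chromosome would supply normal sequence too. Living homozygotes would be scored as heterozygotes, and I would announce a lethality that doesn't exist.

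My original validation cannot exclude this, since correct fragments and a mixed peak don't prove replacement. I'll therefore run quantitative PCR on the apparent heterozygotes, calculating copies as 2 × (target/reference in the pup) ÷ (target/reference in wild type). Clean heterozygotes should give two. A duplication should give three in heterozygotes and four in homozygotes, and I would then sequence a four-copy animal's genome. I'll set up timed matings only if the carriers have two.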